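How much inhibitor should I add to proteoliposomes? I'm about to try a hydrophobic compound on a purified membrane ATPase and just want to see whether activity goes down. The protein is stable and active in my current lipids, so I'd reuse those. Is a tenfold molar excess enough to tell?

It may not be, because even good lipids can hide inhibition. Tenfold G907 inhibits MsbA in POPE/POPG, yet you need about 300-fold for substantial inhibition in DMPC/DMPA. Only testing will show whether your system does likewise. Reconstitute in your current lipids and a native-like mix, then try solvent alone and 10-, 100- and 300-fold excesses at the same lipid-to-protein ratio, temperature and preincubation time. If nothing inhibits, troubleshoot the compound and assay. Keep your lipids if low doses work in both, and move to the native-like mix if it needs much less.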